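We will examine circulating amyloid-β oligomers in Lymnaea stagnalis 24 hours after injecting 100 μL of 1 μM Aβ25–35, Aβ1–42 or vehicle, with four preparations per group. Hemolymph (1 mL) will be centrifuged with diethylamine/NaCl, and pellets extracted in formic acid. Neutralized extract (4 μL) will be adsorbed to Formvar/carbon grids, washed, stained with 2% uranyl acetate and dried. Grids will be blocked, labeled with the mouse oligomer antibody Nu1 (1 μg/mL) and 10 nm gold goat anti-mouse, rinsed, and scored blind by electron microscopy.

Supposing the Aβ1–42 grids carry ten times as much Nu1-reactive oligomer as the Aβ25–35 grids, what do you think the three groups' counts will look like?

An injected peptide spends 24 hours being diluted, cleared and assembled. If it pellets, it then meets formic acid, which dismantles most noncovalent aggregates, and it may reassemble during neutralization and adsorption. Acidic stain and drying could alter its epitope again. These steps could substantially change the original oligomer population, but the stipulated tenfold difference concerns Nu1-reactive material already on the grids, so they do not overturn the prediction.

The antibodies next encounter that material amid film and hemolymph protein, where some could stick nonspecifically. Background equal to the Aβ25–35 signal would reduce the ratio to 11:2, and it would have to be eight times that signal to leave only a twofold difference. Blocking, dilute primary antibody and rinsing make that unlikely unless specific labeling is very sparse, and the vehicle grids measure the background.

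The Aβ1–42 grids should therefore carry by far the most gold, Aβ25–35 much less, and vehicle the least, possibly close to Aβ25–35. After vehicle subtraction, the peptide groups should differ roughly tenfold, with a somewhat smaller raw ratio. These counts describe oligomers present after extraction and do not establish the form in which the peptide circulated.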